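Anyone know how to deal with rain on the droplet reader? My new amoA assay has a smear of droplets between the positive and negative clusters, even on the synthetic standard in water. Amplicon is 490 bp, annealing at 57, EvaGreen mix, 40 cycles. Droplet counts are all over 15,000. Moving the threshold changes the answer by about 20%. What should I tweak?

My best bet is that the 490 bp product isn't reaching endpoint in every droplet. Standard ddPCR cycling suits amplicons of about 60 to 200 bp, so try a longer extension first. Rain on a clean standard points away from sample inhibitors, and your droplet counts are fine.

I'd work through these in order:

1. Give the reaction more time. Try 45 to 50 cycles of 95 °C for 30 seconds, annealing for 1 minute and 72 °C for 2 minutes, ramping at 2 °C per second. Keep the usual signal stabilisation steps. If the template is GC rich, denature for a full minute.
2. Run an annealing gradient from about 52 to 62 °C with that program. Many amoA primers are degenerate, and mismatches make some droplets start late. Choose the temperature with the cleanest gap that retains the full copy number.
3. Compare 100, 150 and 250 nM primers. Too much raises the EvaGreen background and encourages dimers, while too little of a degenerate primer weakens the positives.
4. Check the standard. If it's a plasmid, linearise it outside the amplicon, because supercoiled DNA amplifies late. Aim for a few thousand copies per reaction so both clusters are well populated.

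The quickest test is one gradient plate with the longer program, three primer concentrations and no-template controls. If the rain moves up into the positive cluster compared with your old run, amplification was incomplete. If it also appears without template, suspect primer dimers and use less primer or warmer annealing. Include a real extract, since environmental amoA variants may prefer a lower temperature than the standard does.

If the rain persists, switch to a shorter amplicon that still covers your target group, or use qPCR, which copes reasonably with this length. A little rain can stay: once moving the threshold shifts the answer by only about 5%, I'd fix one threshold rule for all plates and carry on.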